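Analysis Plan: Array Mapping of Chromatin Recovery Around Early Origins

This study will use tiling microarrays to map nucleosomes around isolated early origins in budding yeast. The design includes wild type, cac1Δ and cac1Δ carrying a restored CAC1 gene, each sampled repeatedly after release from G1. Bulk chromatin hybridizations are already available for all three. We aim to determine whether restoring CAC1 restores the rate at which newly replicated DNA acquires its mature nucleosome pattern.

All genotype comparisons will use density-labelled material. A shared EdU treatment is unsuitable because conditions that wild type tolerates can switch on the checkpoint and severely slow replication in the deletion. Apparent rescue could then reflect restored tolerance of the label. As this incompatibility rests on qualitative evidence, side cultures with and without EdU will be assessed by flow cytometry and Rad53 immunoblotting.

Every strain will be grown to uniform labelling in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Alpha-factor arrest will last 90 minutes in heavy medium and 60 in light, followed by analogue-free release at 23°C. DNA purified from fixed, MNase-digested samples will be resolved on CsCl gradients. Dialysed heavy-light fractions will supply the replicated signal, and heavy-heavy fractions from the same digests will supply the unreplicated reference.

We will first confirm that early heavy-light signal centres on origins and spreads comparably across strains. DNA age will be the one-sided distance containing half that signal, divided by 1.6 kb/min. Peak displacement between fractions will be plotted against age. We will draw no conclusions below about five minutes, when wild-type recovery is already largely complete.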